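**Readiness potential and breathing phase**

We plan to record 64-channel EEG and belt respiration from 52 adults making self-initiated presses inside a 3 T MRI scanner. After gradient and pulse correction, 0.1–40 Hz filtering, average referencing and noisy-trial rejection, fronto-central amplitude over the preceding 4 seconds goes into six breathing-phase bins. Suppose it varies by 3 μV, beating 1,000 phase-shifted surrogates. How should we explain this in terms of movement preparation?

Before attributing the variation to the brain, we have to consider what breathing does to EEG in a 3 T field. Each breath moves the head, electrodes and leads, inducing voltages that can readily reach several microvolts or more. Breathing also alters the timing and shape of the pulse artefact, leaving phase-dependent residuals after correction.

Our processing does not remove these effects. Breathing at roughly 0.2–0.3 Hz lies within the passband, average referencing removes only what all channels share, and trial rejection misses small, regular deflections. A 4-second average cancels part of a respiratory waveform, but breaths vary in length and depth, so cancellation is incomplete. Sorting by phase then lines up what remains. The surrogates show that the signal is tied to breathing, which is equally true of a respiratory artefact.

We should apply the same binning to press-free periods matched for breathing phase, record head and lead motion with carbon-wire loops, and repeat the task outside the scanner. A modulation that is specific to the period before a press, survives motion regression and persists outside the magnet would support a neural account.

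As planned, the 3 μV result would show only that recorded voltage varies with breathing phase. We should not explain it as movement preparation, because breathing-related artefact could account for all of it.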